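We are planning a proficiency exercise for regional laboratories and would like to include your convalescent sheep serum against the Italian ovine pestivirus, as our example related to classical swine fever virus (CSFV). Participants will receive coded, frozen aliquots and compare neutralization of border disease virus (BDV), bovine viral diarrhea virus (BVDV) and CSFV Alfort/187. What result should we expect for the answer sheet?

Your design asks one reference to reveal everything related to it. Selective measurements can lose a variant almost entirely while still giving a tidy result. In red cell magnetic resonance, for example, one calcium-carrying form of an indicator, probably bound to protein, vanishes into the baseline at room temperature, leaving a clean but incomplete spectrum.

Here the overlooked part is strong activity against CSFV genotype 2. Alfort/187 is genotype 1, which these sera neutralize poorly, possibly because its epitopes differ. Experience is limited, but expect titers in the tens against it, the low hundreds against BDV and the thousands against genotype 2. Competent participants would probably answer "BDV" or "indeterminate".

Please require genotype 2 strains, preferably Diepholz and Catalonia01, alongside Alfort/187 from the start, with the ovine virus where available. Dilutions should extend beyond 1 in 30,000. With that panel, the expected answer is a genotype 2 titer at least fourfold above BDV and BVDV, reported as "suspected CSFV-related pestivirus, refer to exclude CSFV".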